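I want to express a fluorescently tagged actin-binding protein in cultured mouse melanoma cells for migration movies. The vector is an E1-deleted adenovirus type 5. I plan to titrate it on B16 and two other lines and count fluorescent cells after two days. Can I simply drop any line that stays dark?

Yes. Dropping dark lines is a mistake in immune studies of E1A-intact virus, where B16 given ZD55 expresses E1A and forms responsive tumors despite essentially no reporter signal. Your vector is E1-deleted, so it has no E1A to express, and transgene expression is your whole purpose. Fluorescence measures exactly what your movies require.

Run the titration with untreated cells to set the background and a readily transduced line to confirm that the vector works. Choose the line and dose that give enough healthy fluorescent cells, and drop those that remain dark.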